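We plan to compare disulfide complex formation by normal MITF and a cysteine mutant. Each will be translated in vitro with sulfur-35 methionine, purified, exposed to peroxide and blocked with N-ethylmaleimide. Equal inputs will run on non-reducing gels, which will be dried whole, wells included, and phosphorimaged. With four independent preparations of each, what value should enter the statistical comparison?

Band intensity is being used to apportion a protein after chemical modification. That can mislead when detection requires a binding site, since covered sites go uncounted. On immunoblots, most oxidised MITF can remain at monomer size, probably masked until reduced, so monomer loss exaggerates complexes and a diagonal gel is needed.

Here, however, the signal comes from radioactive decay within the protein. Nothing has to bind, and an oxidised monomer registers as strongly as an untreated one. Ordinary band quantification will serve. Subtract background, divide the signal above the monomer by the total in that lane, and compare the two proteins using one such fraction per preparation.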